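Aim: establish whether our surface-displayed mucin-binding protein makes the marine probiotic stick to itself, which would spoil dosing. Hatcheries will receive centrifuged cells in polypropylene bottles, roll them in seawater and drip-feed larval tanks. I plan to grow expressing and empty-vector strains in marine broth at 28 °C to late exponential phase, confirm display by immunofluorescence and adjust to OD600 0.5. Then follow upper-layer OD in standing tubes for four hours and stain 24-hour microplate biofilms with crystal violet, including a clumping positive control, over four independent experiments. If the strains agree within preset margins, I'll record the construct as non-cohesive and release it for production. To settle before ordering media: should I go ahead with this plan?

Upper-layer OD falls when cells meet, stick and form clumps large enough to sink. In a still tube at OD600 0.5, encounters are brief and gentle, and small clusters may barely settle in four hours. Your product will instead be pressed into a pellet, held in close contact and then only rolled in seawater. A protein that holds cells together after forced contact could leave both settling curves identical yet produce lumps in the bottle. Any vigorous resuspension while adjusting OD would also erase the evidence.

Crystal violet does not close that gap. It measures material retained on the plate after growth and washing, combining surface attachment, biomass and matrix production. Equal staining says little about whether a pellet disperses. Likewise, the positive control shows that you can detect spontaneous clumping, but not necessarily cohesion after packing.

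Failed display would give a falsely reassuring result, but your immunofluorescence covers that. Marine broth precipitates can add turbidity, though they should affect both strains similarly. Broth components might also occupy the binding site, which is speculative and would be covered by testing in seawater.

I would go ahead with one addition, and make release depend on it: put both strains through the actual delivery process. Centrifuge at production force and density, hold in the polypropylene bottles for the longest expected shipping time, roll in seawater exactly as a hatchery would, and run through the drip line. Without vortexing the samples first, compare clump sizes by microscopy, then fully disperse them to count cells delivered early and late in the feed, against preset margins. I cannot say whether this protein will cause cohesion, but I am fairly sure the present assays alone risk passing a strain that doses unevenly.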